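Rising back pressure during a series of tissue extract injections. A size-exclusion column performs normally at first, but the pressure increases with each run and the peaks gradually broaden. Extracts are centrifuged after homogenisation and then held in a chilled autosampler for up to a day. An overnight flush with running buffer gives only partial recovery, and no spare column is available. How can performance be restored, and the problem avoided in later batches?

The likeliest cause is a fouled inlet frit and upper bed, from lipid and from protein that precipitates while extracts wait. Running buffer removes neither well.

1. Check the pressure with the column disconnected, then with any guard or inline filter alone. Replace whichever is blocked.
2. If the column is responsible and the manufacturer permits, backflush to waste at a quarter of normal flow for two or three column volumes. Quick recovery points to the frit.
3. Clean according to the packing. Agarose-based columns generally tolerate one volume of 0.5 M NaOH for protein and 30% isopropanol for lipid. For silica, avoid alkali and use 0.5 M sodium sulfate at pH 3, then 10 to 20% methanol. Keep the flow low and rinse with water between solutions.
4. Re-equilibrate and check plate count and symmetry with acetone. If pressure stays high, replace the inlet filter where possible. Broad peaks at normal pressure suggest a void, requiring adapter adjustment or a new column.

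For later batches, spin at 100,000 g for an hour, or 20,000 g for 30 minutes, and draw from beneath the fat layer. Pass through a low-binding 0.22 µm filter and load only a few hours' samples at once, respinning any that have waited. Fit a guard column, and clean when pressure rises by about 15%.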